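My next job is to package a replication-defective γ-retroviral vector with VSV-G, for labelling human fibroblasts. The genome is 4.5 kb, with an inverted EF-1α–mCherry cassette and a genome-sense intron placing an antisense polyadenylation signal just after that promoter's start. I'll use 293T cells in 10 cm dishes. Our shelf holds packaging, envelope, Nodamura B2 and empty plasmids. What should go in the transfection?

Cargo size needn't trouble me, since 4.5 kb fits comfortably.

What makes me pause is that I could end up correcting the same defect twice. Once a defect is prevented, a treatment for its consequences has little to offer, and any harm formerly hidden by its benefit comes into view.

My defect is double-stranded RNA from opposing transcripts. The intron prevents it, while B2 dampens the response to it. With an ecotropic envelope, adding B2 to such a vector lowers titer, possibly because it binds the genome and impedes packaging. So I might lose yield by trying to be thorough. For VSV-G that is only a suspicion, especially as spliced progeny may re-enter the producers and make double-stranded RNA afresh.

My default will be transfer, packaging and envelope plasmids, with no B2. To settle the question, I'll make three paired preparations, giving one side B2 at half the transfer plasmid amount and the other the same mass of empty plasmid, and titer below 20% positive cells. If yield is poor without B2, I'll look for competing splice sites around the packaging signal. Then I'll separately test limiting re-entry with 20 nM bafilomycin A1 for three hours before the next-day medium change.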